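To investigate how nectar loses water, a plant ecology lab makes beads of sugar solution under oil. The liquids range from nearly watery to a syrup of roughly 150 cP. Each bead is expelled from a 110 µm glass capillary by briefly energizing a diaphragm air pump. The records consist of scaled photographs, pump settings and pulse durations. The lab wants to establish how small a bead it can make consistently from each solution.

The right settings follow from how a bead forms. When current reaches the motor, pressure P(t) rises gradually as the pump accelerates and compresses the air in the line. The meniscus resists up to Pc = 2γ/R, where γ denotes interfacial tension and R its radius. Beyond that, flow is approximately (P(t) − Pc)/H, with hydraulic resistance H proportional to viscosity. Thus V ≈ ∫max(P(t) − Pc, 0)dt/H.

Substituting the steady gauge pressure ignores the rise and can greatly exaggerate V. Reducing the pressure looks helpful, but it makes P − Pc a small difference that minor fluctuations can erase. Shots then become regular only with long pulses, roughly doubling the minimum for watery liquids. Syrup may not dispense reliably at reduced pressure at all. The smallest consistent bead should therefore come from the strongest drive applied briefly.

1. Use electronic timing, maximum pressure and an unrestricted capillary, starting at 10 ms. If syrup does not emerge reliably, lengthen the pulse until it does.
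2. Photograph replicate beads next to a scale and obtain V = πd³/6. A 500 µm bead holds about 65 nL.
3. At the same pressure, remove 1–2 ms per round until beads go missing or their spread jumps. Retain the briefest stable pulse.
4. Explore longer durations too, watching for instability from around 25 ms.
5. Fit V = mT + c over the stable durations T. The intercept is needed because flow does not start with the current.
6. Lower the pressure if jets form, or if larger watery beads call for easier timing.
7. Confirm the setting on fresh beads, and recalibrate for each solution, capillary and pressure.

Plan on roughly 25 nL with 15% scatter for dilute solutions, and perhaps three times that volume for syrup. Support for these sizes is slim and the mechanism has not been checked directly, so report the limits your own photographs establish.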